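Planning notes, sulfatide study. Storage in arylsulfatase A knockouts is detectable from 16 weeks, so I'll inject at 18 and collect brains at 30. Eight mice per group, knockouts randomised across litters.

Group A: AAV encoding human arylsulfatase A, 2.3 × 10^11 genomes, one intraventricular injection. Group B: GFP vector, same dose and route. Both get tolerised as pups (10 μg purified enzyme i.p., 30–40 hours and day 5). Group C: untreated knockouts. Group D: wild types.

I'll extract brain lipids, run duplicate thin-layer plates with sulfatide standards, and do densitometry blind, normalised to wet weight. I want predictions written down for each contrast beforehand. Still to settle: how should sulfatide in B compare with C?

Let's list what B gets that C doesn't: two neonatal doses of enzyme, a ventricular injection and a GFP vector. GFP can't degrade sulfatide, so neither group has a lasting source of arylsulfatase A.

The tolerising enzyme deserves a look, because it is the very protein these mice lack. Could it lower adult storage and flatter the therapy? Some might reach the brain, since newborns transport lysosomal enzymes across the blood-brain barrier better than adults do. But most of an intraperitoneal dose goes to the liver and other peripheral tissues, and the enzyme's half-life in cells is on the order of days. If we draw the timeline, our last dose falls on day 5, before most myelination and its surge in sulfatide synthesis. We then have about 29 weeks of accumulation. To move the endpoint, that enzyme would have to stay active for months or clear a large store that doesn't yet exist. Tolerance can last that long, but the catalytic activity won't.

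Next we have the injection and GFP, to which the mice aren't tolerised. Inflammation could cost some myelin or add water, either of which would lower sulfatide per wet weight. For densitometry to notice, we'd need a shift of very roughly 10–20% across the extracted tissue. That would take widespread damage, well beyond the needle track and periventricular reaction we'd expect, particularly twelve weeks after surgery.

So we write down that B will be about equal to C, with no difference detectable on the plates, and that both will be clearly above D. A against B is then our test of the therapy, since those groups share tolerisation, surgery and vector dose, and a fall in A can be credited to the vector-encoded enzyme.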